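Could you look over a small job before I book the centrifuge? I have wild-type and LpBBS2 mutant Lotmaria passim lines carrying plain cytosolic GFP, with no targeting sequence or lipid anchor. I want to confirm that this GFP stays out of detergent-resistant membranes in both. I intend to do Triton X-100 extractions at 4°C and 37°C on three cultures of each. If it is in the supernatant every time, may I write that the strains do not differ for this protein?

Yes, that reading would be right. Matching blots mislead when a protein pellets at 4°C and dissolves at 37°C, because strains can then differ in between. Acylated reporters do exactly that in your two strains, and it takes a 20°C extraction to see it. Your GFP has no anchor and is already soluble in the cold. It is soluble in both strains at 20°C and 37°C as well, so there is no transition to locate.

Wash the cells and resuspend them at 10⁷/mL in 150 µL of 1% Triton X-100 in PBS, prechilled or prewarmed as appropriate. Leave them for 10 minutes, then spin at 1,000 × g for 5 minutes. Take up the pellet in the same volume, and clear the supernatant at 17,000 × g for 10 minutes at the temperature you extracted at. Probe equal volumes with anti-GFP.

Keep your two temperatures, and if the signal is in the supernatants, report that cytosolic GFP stays out of detergent-resistant membranes in both strains.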